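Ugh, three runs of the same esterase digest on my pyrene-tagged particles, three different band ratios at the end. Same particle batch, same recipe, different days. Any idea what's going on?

My first suspect is the esterase activity varying between days, so that the same stopping time catches different stages of digestion. Check whether the ratio was still moving at the end. If so, use single-use frozen aliquots, match their activity with p-nitrophenyl acetate and run to a plateau. Check the final pH too, since released acid can overwhelm a weak buffer.

Next comes the measurement itself. Band ratios depend on temperature, slit width and scattering background, so fix the settings, allow five minutes to equilibrate and subtract an enzyme blank. If yours is an excimer to monomer ratio, dissolved oxygen matters as well. The third possibility is that the particle stock is ageing or settling, so mix before sampling and check it by DLS.

Your starting ratios are the quickest clue. If they agree, suspect the digest. If they scatter, suspect the measurement, and if they drift in date order, suspect the stock.

Then run three digests side by side from one enzyme aliquot, with a no-enzyme control, and read one tube three times. Scatter in those repeat readings means noise, so integrate longer. Differences between tubes point to mixing or adsorption, while agreement points to a daily variable. Take readings along the way too. With end-labelled poly(ester amide) particles, I3/I1 can rise and then partly fall back, possibly as fragments aggregate. If yours does that, compare times to the peak instead of final values. If the ratio stays erratic, pellet the particles and follow released pyrene in the supernatant instead.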